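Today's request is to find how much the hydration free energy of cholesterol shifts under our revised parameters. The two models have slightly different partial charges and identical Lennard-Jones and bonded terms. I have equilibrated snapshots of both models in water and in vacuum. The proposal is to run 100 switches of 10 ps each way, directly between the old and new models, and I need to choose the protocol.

The usual first choice is linear coupling followed by the Bennett acceptance ratio, so I should ask whether anything here would defeat it.

Fast linear switching struggles when a bulky solute grows into water. Solvent stays inside the emerging molecule and is driven out late and irreversibly. That is when enveloping distribution sampling, with negative s and a moving energy offset, repays the setup by opening the cavity earlier.

Cholesterol is bulky, but its Lennard-Jones terms are the same at both ends. The cavity exists throughout, and the water only has to adjust to slightly different charges. I would expect little gain from the extra machinery, so linear coupling it is.

I'll use U = (1−λ)U_old + λU_new, advance λ at a constant rate, and accumulate the work as the integral of (U_new − U_old) over λ. I'll run both directions and apply Bennett's estimator separately in water and vacuum. The water result minus the vacuum result is the hydration shift. As always, I'll confirm that the forward and negated backward work distributions overlap, and lengthen the switches if they barely do.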